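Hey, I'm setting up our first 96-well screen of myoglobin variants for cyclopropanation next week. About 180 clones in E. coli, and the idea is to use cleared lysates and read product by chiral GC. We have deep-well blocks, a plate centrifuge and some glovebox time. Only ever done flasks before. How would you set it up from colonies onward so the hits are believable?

I'd first run one plate containing only parent and controls through the whole procedure. Aim for a yield CV below about 15% and consistent ee before screening.

For the library, use three plates, each with 60 clones, six scattered parent wells, three empty-vector wells and sterile blanks. Assuming styrene and ethyl diazoacetate (EDA), start here:

- Pick colonies into 400 µL LB with antibiotic, grow overnight at 37 °C under breathable seals, and make glycerol stocks.
- Transfer 30 µL into 1 mL TB with antibiotic. Shake at 250 to 300 rpm (800 or more on a 3 mm orbit) for about three hours. Add 0.5 mM IPTG, if appropriate, and 0.3 mM aminolevulinic acid to support heme synthesis, then express for 20 hours at 22 °C.
- Pellet, freeze, and resuspend in 400 µL of 50 mM potassium phosphate, pH 8, with 1 mg/mL lysozyme, DNase and 1 mM magnesium chloride. Incubate for an hour at 30 °C and spin at 4,000 g for 20 minutes.
- Move 300 µL into glass inserts, purge with nitrogen and equilibrate in the glovebox. Avoid full antechamber vacuum, which makes lysates bump.
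- Bring to 400 µL with degassed buffer, fresh dithionite (10 mM final), styrene (10 mM) and finally EDA (20 mM), adding substrates in ethanol (5% total). Seal and shake for an hour. EDA is toxic, heat sensitive and releases nitrogen, so leave headspace and open in a hood.
- Extract with 600 µL ethyl acetate containing dodecane as internal standard, spin, and transfer the top layer for GC.

Confirm beforehand that a racemic standard resolves, and book about three days of GC time for 20 minute cycles. If you want better activity, shorten the reaction until parent gives 20 to 30% conversion.

Compare yield, diastereomer ratio and ee with each plate's parents, remembering that poor expression lowers ee through racemic background. Restreak and sequence the best ten, retest in triplicate, and confirm winners as purified proteins at equal heme concentration.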